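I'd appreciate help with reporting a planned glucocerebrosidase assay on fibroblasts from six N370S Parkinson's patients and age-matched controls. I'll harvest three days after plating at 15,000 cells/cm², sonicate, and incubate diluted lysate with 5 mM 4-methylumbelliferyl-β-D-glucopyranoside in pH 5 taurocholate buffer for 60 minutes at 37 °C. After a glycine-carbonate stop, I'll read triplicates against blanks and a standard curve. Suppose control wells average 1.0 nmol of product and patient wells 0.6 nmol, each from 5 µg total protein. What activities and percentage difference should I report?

I'll follow the enzyme from the dish to the well. For three days it sits in the lysosomes of fibroblasts that are recovering from plating and approaching confluence. Lysosome content can vary with crowding and senescence, so I wonder whether dividing by total protein could disguise a difference in lysosome abundance as an enzyme defect. To explain the whole result, patient cells would need about 40% less lysosomal material per milligram. With matched ages, seeding density and harvest time, that seems unlikely, particularly as lysosomal stress tends to expand the compartment and N370S already offers a direct explanation. A parallel β-hexosaminidase assay could support specificity, but the calculation doesn't depend on it.

Next the enzyme is sonicated, loses its native membrane surroundings and spends an hour at 37 °C. Taurocholate at pH 5 supports its activity while suppressing the non-lysosomal β-glucosidase. Could it run short of substrate? Assuming a reaction of roughly 100 µL, it has 500 nmol available and uses only 1 nmol, so depletion is negligible. The alkaline stop then ends the reaction and makes the product fully fluorescent. What I measure is therefore lysate activity under standard conditions, which is what the assay is meant to give.

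Taking the product amounts as blank-corrected, I divide by 0.005 mg and one hour. I would report 200 nmol/h/mg total protein for controls and 120 nmol/h/mg for patients. Patient activity is 60% of control, or 40% lower, with the spread calculated across individual donors.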